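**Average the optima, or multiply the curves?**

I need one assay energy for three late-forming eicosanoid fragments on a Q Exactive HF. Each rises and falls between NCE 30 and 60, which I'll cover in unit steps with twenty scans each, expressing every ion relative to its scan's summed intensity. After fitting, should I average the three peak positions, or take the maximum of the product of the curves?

**Best answer**

Spray drift is what most people would ask about, but normalizing within each scan cancels changes in overall signal.

Both options also rely on the response following the setting throughout the fitted range. A stretch where it doesn't can pull a smooth model out of shape, as the frequent plateau below about NCE 18 does for mediators on this instrument. That requires data or predictions in the flat region, though. Your window starts at 30, and your fragments rise and fall inside it, so fit the full series as planned.

Choose the product. An average of peak positions ignores width, and can land where a narrowly peaked fragment is weak, whereas the product penalizes losing any one of them. Fit a shifted, scaled log-normal to each ion, look over the residuals as usual, and use the NCE at which the product is largest.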